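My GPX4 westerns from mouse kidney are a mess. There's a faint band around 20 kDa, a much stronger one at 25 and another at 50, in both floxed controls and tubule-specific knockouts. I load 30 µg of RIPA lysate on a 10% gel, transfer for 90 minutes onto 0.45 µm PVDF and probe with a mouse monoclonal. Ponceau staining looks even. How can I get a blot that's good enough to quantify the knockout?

The 25 and 50 kDa bands are almost certainly endogenous mouse IgG light and heavy chains, detected by your anti-mouse secondary. GPX4 is probably the faint band near 20 kDa. Confirm this with a secondary-only strip, where the two strong bands should persist.

For the next blot, I'd make these changes:

- Switch to a knockout-validated rabbit monoclonal and a secondary cross-adsorbed against mouse IgG. Start at 1:1,000 overnight at 4°C. To keep your current primary, use a secondary that recognizes only native IgG, such as TrueBlot, with fully reduced, boiled samples. A light-chain-specific secondary would leave the 25 kDa band.
- Run 20 to 30 µg on a 15% or 4 to 20% gel, since GPX4 runs near the dye front on 10%.
- Transfer onto 0.2 µm PVDF in 20% methanol, for about 45 to 60 minutes at 100 V in a cold tank. A second membrane behind the first will reveal any protein passing through.
- Perfuse future kidneys with cold PBS to remove much of the IgG.

Expect some GPX4 to remain in the knockouts, because glomeruli, vessels, interstitium and untargeted tubules still express it. Dissect the region your Cre targets, such as cortex for a proximal driver. If the model is inducible, harvest before overt injury, since dying knockout cells are replaced by infiltrating cells and tubular cells that escaped recombination.

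To quantify, run a control dilution series of 5, 10, 20 and 40 µg to establish the linear range, normalize to total protein, and compare at least four mice per genotype on one membrane. A little wild-type testis lysate makes a good positive control for locating the band.

If the clean blot still shows little difference, check recombination by PCR on kidney DNA, then blot enriched tubules or stain sections with the rabbit antibody and a segment marker. That will distinguish poor deletion from dilution by other cells.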